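**Recombinant Campylobacter MOMP stays insoluble after a sarkosyl step but extracts directly from total E. coli membranes**

To purify an outer membrane porin, one usually dissolves the inner membrane with sarkosyl and extracts the pellet with a second detergent. This route fails for His-tagged Campylobacter jejuni 85H major outer membrane protein (MOMP), expressed with a TamA signal peptide in E. coli C43(DE3) at 25 °C. After sarkosyl, MOMP stays insoluble in SB3-14, LDAO and octyl-POE. Yet 1% SB3-14 or 5% Elugent extracts it much better from untreated total membranes, and the Elugent route yields folded trimers with native structure and conductance. The size of the gain is less certain.

Sarkosyl may make extractable MOMP insoluble, but this isn't established, and it could instead wash out the folded protein and leave existing aggregates. Either way, an insoluble pellet after sarkosyl does not show that expression produced only misfolded protein.

The same porin in native C. jejuni membranes extracts with 1% octyl-POE after 30 minutes in 0.1% sarkosyl. Why the outcomes differ is unknown. Keep sarkosyl where it already gives good recovery, but don't assume that it will transfer to E. coli, even as a mild treatment.

For recombinant MOMP, skip sarkosyl and extract directly. Elugent works with TEV cleavage. TEV protease is inactive in SB3-14, although that is less certain. The following procedure gives roughly 10 mg from 50 g of cells.

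1. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% (v/v) Elugent. Rotate overnight at 4 °C.
2. Spin at 100,000 × g for one hour. Dilute the supernatant to 1.25% Elugent and cycle it over nickel resin overnight at 4 °C.
3. Wash with 0.25% Elugent and 30 mM imidazole, then raise the imidazole to 250 mM to elute.
4. Add 1 mg of His-tagged TEV protease and dialyse against buffer containing 10 mM imidazole overnight at room temperature. Pass over nickel again and collect the flow-through.
5. Exchange into 0.45% (w/v) C8E4 by gel filtration.

How far the problem extends to other porins, constructs or strains isn't established, but direct extraction is the place to start in similar systems. To check a failing preparation, treat half a membrane sample with sarkosyl and half with buffer, then extract both pellets identically. Blot equal shares of every fraction, including the sarkosyl wash.

When a recombinant porin stays insoluble after sarkosyl, extract untreated total membranes before blaming misfolding.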